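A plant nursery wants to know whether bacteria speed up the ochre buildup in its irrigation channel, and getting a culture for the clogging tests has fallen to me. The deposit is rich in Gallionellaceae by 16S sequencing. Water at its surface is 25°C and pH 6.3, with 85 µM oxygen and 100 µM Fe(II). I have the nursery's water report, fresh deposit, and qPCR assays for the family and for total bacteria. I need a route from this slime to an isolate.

I should design around the spot where cells will collect. A semisolid overlay would hold them at far less oxygen and iron than the channel offers, and its agarose might feed heterotrophs. In liquid they sink with their oxides, so a flat FeS plug would leave them nearly anoxic. They need an FeS-free ledge beside the iron source.

1. I will reproduce the channel's Na, K, Mg and Ca, check conductivity, and include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, I will match pH and alkalinity with bicarbonate and CO2.
2. Each 10 mL screw-cap tube gets 1–2 mL of sterile medium with 0.5% agarose, left for 30 minutes to set.
3. I will autoclave a 1:1 mix of FeS suspension and medium with 1.3% agarose, then set 0.5–0.8 mL on one side with the tube held at about 45°. Leaving some base exposed is the crucial part.
4. I will add 4 mL of agarose-free medium under air. Lowering headspace oxygen to the channel's level would probably starve the ledge.
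5. For two weeks I will monitor the ledge in uninoculated tubes, measuring oxygen by microelectrode and Fe(II) colorimetrically. If it misses the channel's values, I will alter plug size or liquid depth.
6. I will inoculate 100 µL of 10^-4 to 10^-6 deposit dilutions and incubate in darkness at 25°C for 14 days.
7. I will collect the ledge's precipitates and divide Gallionellaceae 16S copies by total bacterial copies, remembering that this is not a cell fraction. The most dilute inoculum may well do best.
8. The best tube goes through three or four dilution series to 10^-7, followed by purity checks.

Experience with this approach comes mostly from one spring, and it can miss the dominant lineage. I will compare my isolate's 16S with the deposit's before calling it representative.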